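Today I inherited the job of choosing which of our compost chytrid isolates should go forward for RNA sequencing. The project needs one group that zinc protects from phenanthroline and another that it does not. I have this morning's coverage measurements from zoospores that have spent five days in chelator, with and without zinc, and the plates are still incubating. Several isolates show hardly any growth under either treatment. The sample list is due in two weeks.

I cannot label those isolates unprotected yet. Coverage would look the same whether their spores were dead or being kept alive without growing, and mislabeling them would blur the whole sequencing comparison. I will keep this morning's values, move all wells into ordinary medium without losing spores, and remeasure in about four days. For each isolate and date, I will calculate coverage with zinc and chelator minus coverage with chelator alone, after identical handling. Isolates that gain an advantage only afterward count as protected too, and I will flag their response as delayed.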